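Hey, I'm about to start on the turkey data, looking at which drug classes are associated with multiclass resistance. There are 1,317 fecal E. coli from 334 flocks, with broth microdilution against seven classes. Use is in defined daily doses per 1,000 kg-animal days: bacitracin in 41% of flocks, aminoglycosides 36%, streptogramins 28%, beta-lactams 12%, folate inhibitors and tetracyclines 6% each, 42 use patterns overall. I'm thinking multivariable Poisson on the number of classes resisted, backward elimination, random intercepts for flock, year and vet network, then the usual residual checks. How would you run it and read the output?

Poisson regression estimates each drug's association with the resistance count while holding the others fixed, so it needs flocks that differ in what they use. Classes nearly always given together would be hard to separate, but 42 patterns across 334 flocks suggests enough variety, and variance inflation factors will quickly confirm that. I'd run it as planned, keeping the three random intercepts throughout, dropping terms by likelihood-ratio test, and checking dispersion and residuals. Exponentiate each coefficient and its interval: 1.10 means 10% more classes resisted per unit of use, adjusted for the other retained drugs. Expect less precision for folate inhibitors and tetracyclines, with only about 20 flocks each.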